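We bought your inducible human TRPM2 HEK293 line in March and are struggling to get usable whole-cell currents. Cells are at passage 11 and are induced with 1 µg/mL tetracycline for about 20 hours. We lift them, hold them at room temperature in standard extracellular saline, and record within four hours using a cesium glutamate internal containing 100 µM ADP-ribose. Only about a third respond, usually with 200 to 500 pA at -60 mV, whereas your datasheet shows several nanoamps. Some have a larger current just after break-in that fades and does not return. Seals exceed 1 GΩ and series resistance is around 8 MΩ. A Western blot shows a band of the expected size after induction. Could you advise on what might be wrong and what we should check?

The most likely cause is too little intracellular calcium. TRPM2 needs calcium as well as ADP-ribose, and 100 µM ADP-ribose can give small, inconsistent responses at room temperature when calcium is low. You don't mention calcium or a chelator in your internal, so please check that first.

As a positive control, try 500 µM fresh ADP-ribose with about 1 µM free calcium in the pipette and 2 mM calcium in the bath, using cells lifted within the previous 30 minutes. Nanoamp currents would show that the line is working, and you can then restore your conditions one at a time.

- If calcium makes the difference, keep it buffered at 0.3 to 1 µM, or omit the chelator so that calcium entry can reinforce activation.
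- If fresh cells respond better, plate them on coverslips and keep them in the incubator until needed. Hours in saline may stress them and activate TRPM2 prematurely. Human TRPM2 can inactivate with little recovery, which could explain the fading currents, although chelator entering the cell could too. Record from the moment of break-in to capture the peak.
- If fresh or more concentrated ADP-ribose helps, store single-use aliquots frozen and keep the internal on ice. Warming the bath to 32 to 35 °C should also increase responses, though they may fade faster.
- If most cells remain silent, expression may be uneven, which a Western blot cannot reveal. Compare induced and uninduced cells by calcium imaging with 0.3 to 1 mM hydrogen peroxide. If only a minority respond, thaw an early vial, maintain selection, and use tetracycline-free serum and fresh tetracycline.

Your seals, series resistance and induction conditions are all reasonable. To confirm that a current is TRPM2, look for a linear current-voltage relationship reversing near 0 mV and loss of inward current in NMDG.

If the positive control also fails, please send us your lot number, full solution recipes and a few traces so that we can investigate the batch.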